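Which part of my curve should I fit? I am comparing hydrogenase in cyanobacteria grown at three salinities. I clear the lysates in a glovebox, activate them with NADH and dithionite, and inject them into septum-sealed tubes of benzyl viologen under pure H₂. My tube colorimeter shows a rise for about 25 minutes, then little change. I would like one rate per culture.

Curves like these can arise because hydrogenase in crude supernatant loses activity even without air exposure, while the extract also reoxidizes dye. Any window you fit may therefore read low.

Change the preparation first. Desalt the supernatant on a column in oxygen-free buffer, then add fresh reduced glutathione to 2.5 mM. This can give about twice the peak rate and a much longer rise. Then fit the steepest half hour.

The benefit is untested with pure H₂ or NADH/dithionite activation, so divide one lysate among your present procedure, desalting alone, and desalting plus glutathione.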